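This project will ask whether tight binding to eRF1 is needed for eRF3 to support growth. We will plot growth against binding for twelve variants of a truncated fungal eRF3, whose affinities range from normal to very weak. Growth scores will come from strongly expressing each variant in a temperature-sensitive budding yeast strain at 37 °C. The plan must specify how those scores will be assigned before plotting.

Initial scores will be provisional. Weak binders can grow worse in this kind of host than after depletion of resident eRF3, which could exaggerate the relationship we are testing. Competition from inactivated protein and heat sensitivity of the variant are both possible reasons. Support for the effect is limited and laboratories' results are mixed, so we will test it directly.

We will place chromosomal eRF3 under a tet-OFF promoter and retest poorly scoring weak binders on selective plates with 7.5 μg/ml doxycycline. A blot must show that resident protein is gone under assay conditions. Both hosts will be spotted at 37 °C, and the depletion host also at 30 °C. Every plate will carry wild type, empty vector and a partly defective normal binder. If our construct self-assembles, high scorers will be included, because resident protein can then mask defects.

Variants that recover only at 30 °C will be marked as heat-sensitive. Where the hosts agree, we will retain the initial score. Where they disagree at 37 °C, we will plot the score from the depleted host.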